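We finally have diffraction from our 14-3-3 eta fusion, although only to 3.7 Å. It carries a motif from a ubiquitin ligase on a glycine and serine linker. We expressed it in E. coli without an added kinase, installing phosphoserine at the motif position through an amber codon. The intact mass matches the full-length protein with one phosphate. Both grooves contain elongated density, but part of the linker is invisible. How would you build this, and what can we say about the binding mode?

Build the intended motif in the usual orientation, using a well-resolved 14-3-3 complex as your guide. That approach becomes risky when a co-expressed kinase can also phosphorylate the linker, because a serine just before the motif's arginines may then occupy the groove backwards. Your phosphoserine was installed during translation at one defined position, with no added kinase, and the mass agrees. The linker serines therefore offer no rival phosphate, and you need neither reversed models nor a new linker.

Refine the folded protein first and calculate a difference map. Superpose the reference complex, place your phosphoserine in the conserved pocket, and extend the chain on each side as far as the density allows. Refine with reference-model and secondary-structure restraints, then check geometry and an omit map for each groove. Leave the invisible linker unmodeled, since flexible tethers are often disordered.

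If the backbone fits, you can report that the motif binds in the conventional manner. At 3.7 Å, avoid claims about individual hydrogen bonds or poorly defined side chains.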